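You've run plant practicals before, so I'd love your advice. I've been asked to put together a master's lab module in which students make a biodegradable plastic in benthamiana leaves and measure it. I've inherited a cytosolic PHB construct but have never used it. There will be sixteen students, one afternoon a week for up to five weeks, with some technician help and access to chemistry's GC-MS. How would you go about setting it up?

I haven't run practicals myself, but I'd allow two weeks before harvest, since cytosolic PHB builds up slowly and can be undetectable when GFP peaks. Pilot the construct on this timetable first. Confirm by sequencing that it carries all three genes, and switch to plastid-targeted enzymes if the GC-MS signal is weak.

Have the technician sow five weeks ahead and prepare Agrobacterium, then run eight pairs:

- In week 1, infiltrate the construct, empty vector and GFP at OD600 0.5, with P19. The technician re-infiltrates the same patches on day 5, unless your pilot shows that once is enough.
- In week 2, check GFP and prepare PHB standards.
- In week 3, harvest and freeze-dry.
- In week 4, weigh 20 mg samples for acid methanolysis alongside the standards. The technician finishes this in a fume hood and runs GC-MS with selected ion monitoring.
- In week 5, calculate yields and present.

Freeze positive pilot tissue as a backup, arrange GM approval early, and tell students to expect a peak rather than visible plastic.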